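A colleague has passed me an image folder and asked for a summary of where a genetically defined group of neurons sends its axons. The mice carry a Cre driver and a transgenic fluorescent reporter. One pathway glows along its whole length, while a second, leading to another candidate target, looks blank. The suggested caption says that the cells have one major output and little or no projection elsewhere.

What would justify "little or no"? The glowing pathway cannot, because reporter labeling sufficient for a thick bundle may leave finer axons completely unseen. I need to put a high-expression, Cre-dependent virus of another color into the source on one side, with large injections among those tested. Three to four weeks later, I will section through the candidate target itself as well as the route to it, since terminal branches sometimes show when the tract does not. Pending that, my caption will call the second projection undetected but still possible.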